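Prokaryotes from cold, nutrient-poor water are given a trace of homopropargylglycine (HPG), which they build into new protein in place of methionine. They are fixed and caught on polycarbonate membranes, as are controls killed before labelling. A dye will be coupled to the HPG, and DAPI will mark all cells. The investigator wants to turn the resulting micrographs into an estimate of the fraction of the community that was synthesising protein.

Write the true active fraction as A and the probability of detecting an active cell as p. Ignoring the few false positives, the observed fraction is A × p. Killed controls limit false positives but reveal nothing about p, so a clean control can accompany a severe undercount.

In a sluggish community, many active cells lie near the detection limit, making p sensitive to three things. The first is how much HPG acquires dye: copper-chelating picolyl azide gives roughly double the detections of a conventional azide. The second is stray fluorescence, which about doubles when filters are embedded before clicking. The third is the support, since moving from membrane to glass reduces background about threefold. These factors cannot be multiplied into a correction, because p also depends on the unknown spread of cell brightness. It has to be raised at the bench.

1. Start with agarose-free sample and control wedges. React each for 30 minutes in darkness at room temperature in 300 µl of fresh copper click mixture with 5–10 µM Alexa Fluor 488 picolyl azide.
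2. Remove free dye with three ultrapure water washes of about 20 ml, and dry at 37 °C for 10 minutes.
3. If CARD-FISH is wanted, apply 0.1% low-melting agarose at this point, then permeabilise and hybridise.
4. Place the cell side against glass thinly coated with 3% gelatine, dry and peel. Verify recovery from initial counts and the stripped membrane, allowing for fragments adding 10–20% to totals.
5. Record 800 or more DAPI cells per replicate at a constant exposure, trying two seconds and avoiding saturation.
6. Choose a threshold exceeded by under 2% of killed cells, and divide cells showing both signals by all DAPI cells.

The result approaches A but probably remains short of it below 2,000 m. The sizes of the gains are loosely established, so check them on paired wedges, including retention through any hybridisation.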